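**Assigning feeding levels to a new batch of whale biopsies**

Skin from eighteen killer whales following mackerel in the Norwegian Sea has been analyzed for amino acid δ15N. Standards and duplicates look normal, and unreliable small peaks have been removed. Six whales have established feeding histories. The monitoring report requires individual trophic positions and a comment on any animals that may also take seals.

**Recommended action:** Calculate TP = 1 + (Pro − Phe − 3.1)/4.5 from proline and phenylalanine, beginning with the six reference whales. Each should land near one plus the diet-weighted average TP of its prey. Repeat this check for every new species, tissue or population. The equation yields reasonable values for Norwegian killer whale skin, but agreement differs among laboratories and species rankings can be wrong.

**If positions come out near 2:** See whether the spreadsheet uses the standard glutamic acid equation. It expects more separation from phenylalanine per feeding step than these whales show.

**If the reference whales still miss badly:** Do not rely on the estimates. Threonine is no dependable rescue, because it may carry no dietary signal in skin.

**If uncertainty looks large:** About 1.5 levels is normal at TP 4. Confine comparisons to one population and tissue, where much of it is shared.

**If suspected seal-eaters look like the rest:** TP can overlook occasional predation. Cluster untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values by Euclidean distance and complete linkage, labeling groups tentatively from the reference animals.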